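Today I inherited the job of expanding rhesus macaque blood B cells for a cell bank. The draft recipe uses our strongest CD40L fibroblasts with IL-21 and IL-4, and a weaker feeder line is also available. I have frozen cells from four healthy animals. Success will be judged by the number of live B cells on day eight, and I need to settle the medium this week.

Nobody needs IgE from this bank, so I doubt IL-4 belongs here. In human B cells receiving CD40L and IL-21, as little as 1 ng/mL can lower survival and yield, and strong CD40L makes that worse. The draft could therefore be my poorest option. My default will be 10 ng/mL IL-21 alone.

I cannot assume macaque cells behave identically, and even the human evidence covers few feeder lines. I'll cross zero and 1 ng/mL IL-4 with both lines, each at 1,000 and 4,000 feeders per well. Every animal gets randomised replicate wells of 1,000 B cells in 96-well plates. The zero matters most, since two positive doses might both do harm and look alike.

On day eight I'll record absolute live B-cell counts and viability, then compare the lines separately with and without IL-4. If the strong line falls behind only with IL-4, the combination is responsible. Unless IL-4 clearly improves the harvest, I'll leave it out and confirm the recipe on another animal.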